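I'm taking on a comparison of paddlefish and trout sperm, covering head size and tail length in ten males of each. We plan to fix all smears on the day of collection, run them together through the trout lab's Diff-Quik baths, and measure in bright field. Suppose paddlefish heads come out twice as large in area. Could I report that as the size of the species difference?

Sharing the baths sounds fair, but the method has been chosen for only one of the two animals. Equal treatment needn't have equal effects. If a preparation enlarges one kind of cell more than another, the measured gap includes that response.

Paddlefish are related to sturgeons, so I suspect their heads could swell and exaggerate the difference. I couldn't yet defend the factor of two. Equally, I can't assume an artefact, since the sturgeon evidence is slight and the mechanism unknown.

What I do know is that Diff-Quik swells fixed Russian sturgeon sperm heads, that plain eosin also swells them, and that no timing tried yields both a faithful head and a clear tail. Spermac shows both there, close to electron microscopy dimensions.

I'll try it alongside Diff-Quik on both species: 5 minutes in fixative, 15 minutes drying at 37 °C, then 1 minute each in A, B and C, washing with tap water after each. I'll compare the stained heads with unstained cells from the same males, and use only a method that matches them and shows complete tails.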